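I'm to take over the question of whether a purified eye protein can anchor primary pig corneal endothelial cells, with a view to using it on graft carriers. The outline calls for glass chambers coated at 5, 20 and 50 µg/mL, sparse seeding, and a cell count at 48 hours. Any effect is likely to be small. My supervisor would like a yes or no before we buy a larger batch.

Ordinarily I'd read a flat dose curve as a no, but an active protein can give one too. The adhesion protein ALCAM does so for non-neuronal attachment in sparse, serum-free chick sensory cultures, while on nonstick glass that attachment follows its density. If my pig cells are similar, I could turn down a useful protein.

Labs have had mixed results, so I need my own evidence. I'll add bare glass, any underlayer alone, a laminin positive control, and doses well below 1 µg/mL. A clear, dose-dependent gain over the blanks lets me keep ordinary coating. If the blanks do as well and dose hardly counts, I'll confirm binding, then try tethering the protein on glass blocked with polyethylene glycol.

My supervisor may ask, "Are you sure that will work with corneal cells?"

No, my grounds for it come from ALCAM and chick cells. I'll trust the counts only if the blocked surface without protein stays empty for all 48 hours. If it does, and adding the protein makes cells attach, we buy the batch.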